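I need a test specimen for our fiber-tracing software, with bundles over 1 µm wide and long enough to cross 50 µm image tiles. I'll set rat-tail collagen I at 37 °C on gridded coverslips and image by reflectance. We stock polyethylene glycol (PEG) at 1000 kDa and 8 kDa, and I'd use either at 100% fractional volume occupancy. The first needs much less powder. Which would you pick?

Your options are matched for occupied space, but differ enormously in chain length. Long chains can make a liquid more viscous, and growing structures depend on material reaching them, so such additives aren't necessarily interchangeable.

Viscosity is only a possible explanation here, but the outcome is known: 1000 kDa PEG gives short collagen microfibers. Your software could pass without ever having to follow a long bundle across several tiles.

Use the 8 kDa. At that occupancy it gives thick bundles resembling perimysium, whose fibers can exceed 60 µm. Gelling at 4 °C won't equal it, and plain collagen gives the finest mesh of all. Make roughly 400 mg/mL PEG in PBS, mix it equally with 2.25 mg/mL collagen at pH 7.5, and allow an hour at 37 °C. Wash twice, then confirm the lengths in a field wide enough to contain whole bundles.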